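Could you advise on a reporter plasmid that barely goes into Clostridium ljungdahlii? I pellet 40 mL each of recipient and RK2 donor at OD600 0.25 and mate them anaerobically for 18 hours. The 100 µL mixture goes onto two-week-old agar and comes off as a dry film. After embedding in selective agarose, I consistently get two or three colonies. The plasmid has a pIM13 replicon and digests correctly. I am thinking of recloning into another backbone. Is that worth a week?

Yes, go ahead and reclone. Poor yields can come from the mating itself when fresh agar, a large volume or bagging keeps the cells wet, probably by weakening their contact. Your mixture ends up as a dry film on aged agar, so that explanation does not apply. You also use plenty of cells, which makes the replicon the sensible next suspect.

1. Move the reporter into a pCB102 backbone, keeping the same marker and transfer origin. In this species, pCB102 can outyield pIM13 by around two orders of magnitude, although your insert may affect the gain.
2. Put the new construct and its empty vector into your existing donor strain.
3. Mate both alongside the old construct, using one recipient culture and your present procedure in triplicate.
4. Count after three to seven days and compare transconjugants per recipient.
5. Recover plasmid from several clones into E. coli and digest it to confirm that it arrived intact.

If only the empty vector gives good yields, investigate whether the insert burdens the cells. Donor Dam and Dcm status is a low priority in this species.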